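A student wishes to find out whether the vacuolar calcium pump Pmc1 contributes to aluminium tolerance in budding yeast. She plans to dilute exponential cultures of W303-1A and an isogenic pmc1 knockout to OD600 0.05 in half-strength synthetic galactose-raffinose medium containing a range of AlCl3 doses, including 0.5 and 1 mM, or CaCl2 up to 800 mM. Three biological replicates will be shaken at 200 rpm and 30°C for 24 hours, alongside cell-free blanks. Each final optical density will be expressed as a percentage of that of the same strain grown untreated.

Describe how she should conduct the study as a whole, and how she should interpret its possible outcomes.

Your student's comparison rests on an isogenic pair, each normalised to its own untreated growth, with calcium as a useful positive control. One thing to weigh is aluminium chemistry, because AlCl3 acidifies the medium and binds phosphate, leaving less soluble metal than the nominal dose. Both strains meet the same conditions, however, and dose-matched blanks cover modest turbidity. Acidity would mislead her only if the knockout were appreciably more acid-sensitive, which I would not expect from losing Pmc1.

The other consideration is the single endpoint, since treated cultures can catch up once controls saturate. From OD600 0.05, with doubling times of roughly three hours on these sugars, controls may be slowing by 24 hours. That could compress a subtle difference, but is unlikely to hide a substantial one across a range of inhibitory doses.

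She can go ahead as planned. She should confirm the deletion, pregrow both strains in the assay medium, and inoculate them into shared batches of each treatment, using fresh aluminium stock and recording the pH. At 24 hours she should resuspend thoroughly, dilute into the photometer's linear range, subtract the matching blanks and plot percentage growth against dose, reporting untreated densities too. The knockout should fail at much lower calcium concentrations than the wild type. Intermediate doses will show this best, since 800 mM also imposes considerable osmotic stress.

If the knockout is also inhibited at lower aluminium doses, she can conclude that Pmc1 contributes to tolerance under these conditions, and restoring PMC1 would confirm it. That would fit a protective role for vacuolar calcium sequestration without showing that Pmc1 transports aluminium. Overlapping curves, with clear aluminium inhibition and a working calcium control, mean no detectable contribution, although Vcx1 could be compensating. Better growth of the knockout would suggest that losing Pmc1 triggers a protective adaptation. If neither strain is inhibited, she needs more available aluminium before concluding anything.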